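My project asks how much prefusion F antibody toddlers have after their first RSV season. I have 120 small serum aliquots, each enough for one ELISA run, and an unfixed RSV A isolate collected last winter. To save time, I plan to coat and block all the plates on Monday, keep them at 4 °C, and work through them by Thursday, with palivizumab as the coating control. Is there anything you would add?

A quick run on that schedule could label children as weak responders because their plates had lost the target. Many RSV isolates deteriorate faster at 4 °C than at 20 °C, and one day can cost a sensitive isolate much of its prefusion signal. Palivizumab would give no warning, as it also recognizes postfusion F.

Prepare each day's plates that morning at a regulated 20 °C, and do not chill them after blocking. Begin with PBS for an hour or two, because long holds at 20 °C also cause loss.

Before thawing sera, compare spare plates at both temperatures when fresh, after 12 and 24 hours, and after your longest proposed hold. This matters because my coating suggestion is untested, and the conformational effect is known only from one isolate in suspension. Give three or more wells the prefusion antibody AM22 and matching wells palivizumab. Subtract blanks, calculate AM22/(AM22 + palivizumab), and normalize to the fresh value. Store plates only under conditions that keep this near one with enough total signal, and carry both controls on every plate.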